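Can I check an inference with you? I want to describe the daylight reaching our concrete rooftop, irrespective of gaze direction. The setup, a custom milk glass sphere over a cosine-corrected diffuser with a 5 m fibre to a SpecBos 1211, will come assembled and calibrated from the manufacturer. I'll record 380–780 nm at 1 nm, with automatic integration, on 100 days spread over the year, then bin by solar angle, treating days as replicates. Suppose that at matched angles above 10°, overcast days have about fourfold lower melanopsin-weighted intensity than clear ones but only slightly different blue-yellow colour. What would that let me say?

The sphere gathers light from nearly all directions, which suits a description independent of gaze. Could the milk glass or five metres of fibre skew the readings? Both lose light, and somewhat unevenly across wavelengths, but the manufacturer is calibrating the assembled system, so those losses are already corrected. Any remaining fixed error is shared by clear and overcast days and largely cancels in the comparison. It couldn't plausibly create a fourfold difference or hide a large colour shift.

Matching solar angle removes the other main source of variation, and days are sensible replicates. The physics fits too: cloud droplets scatter visible wavelengths almost equally, so cloud can send much of the light back upwards while changing the colour of the combined sun and skylight only a little.

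So you could say that, on your rooftop with the sun above 10°, overcast conditions cut melanopsin-weighted daylight to about a quarter of its clear-sky level while leaving blue-yellow colour nearly unchanged. At a given solar angle in that range, colour is much more stable against cloud cover than intensity is.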